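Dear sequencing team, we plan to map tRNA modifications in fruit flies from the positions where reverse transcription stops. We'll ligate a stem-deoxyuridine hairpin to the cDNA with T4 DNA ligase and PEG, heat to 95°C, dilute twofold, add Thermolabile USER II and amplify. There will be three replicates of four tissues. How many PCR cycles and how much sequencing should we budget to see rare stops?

Both figures depend on an earlier point, where you add an enzyme to a mixture that has never been cleaned up. What comes along with a target can block its processing, and the faintest positives vanish first. PCR on sheep nasal swabs misses bacterial carriers in this way, because the extract itself inhibits the test.

For you, the extract is the heated ligation and the blocked step is hairpin opening. Few molecules would become good templates, so deeper sequencing would mostly buy duplicates, and lightly modified sites could look unmodified.

Expect USER II to open only about 10% of your ligated product, even though it cuts about 97% of free adapter in ligation buffer. We don't know the inhibitor, but it is probably carried over from the ligation. Please purify first on a silica column that retains short single strands, then digest in fresh CutSmart with 2 units for 15 minutes at 37°C. Your stem deoxyuridine is right, as loop positions cleave less well. About 9% loss and 86% cleavage should give roughly eight times more template. Purify once more, titrate cycles on one such library, and use its duplicate rate in a shallow run to set the depth.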